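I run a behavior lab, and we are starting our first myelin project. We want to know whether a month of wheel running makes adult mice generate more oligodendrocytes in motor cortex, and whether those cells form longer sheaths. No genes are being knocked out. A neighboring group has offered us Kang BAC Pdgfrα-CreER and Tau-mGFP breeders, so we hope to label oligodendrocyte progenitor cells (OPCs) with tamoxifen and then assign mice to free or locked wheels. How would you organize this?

Accept both strains, but keep them in separate experiments. Crossed together, they can yield so much seemingly nonspecific GFP that you cannot assign sheaths to cells. Neither giving just one tamoxifen dose nor harvesting at a week instead of a month is likely to help, even though that driver behaves well with Rosa26-YFP.

For sheath measurements, breed Tau-mGFP to Rivers Pdgfrα-CreERT2, a distinct, weaker line with a confusingly similar name. The problem is thinly documented and unexplained, so validate your cross by staining for GFP and PDGFRα 7 and 30 days after induction. Include mice given vehicle and mice lacking Cre, and insist on clearly separable cells.

You will see a share of the OPCs themselves, which are PDGFRα-positive, as well as premyelinating cells and cells with internodes. Make sure OPC labeling is comparable in runners and controls before measuring sheaths.

To confirm any change in cell production, use Kang mice without the reporter. Starting a week after tamoxifen, provide EdU water (0.2 mg/mL) for roughly 24 days. Once you know that nearly all OPCs took it up, compare the density of cells containing both EdU and CC1 between groups.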